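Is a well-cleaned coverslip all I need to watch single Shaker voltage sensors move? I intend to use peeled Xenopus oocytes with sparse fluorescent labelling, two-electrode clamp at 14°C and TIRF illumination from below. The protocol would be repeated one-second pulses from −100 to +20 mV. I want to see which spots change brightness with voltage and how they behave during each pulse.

You should also coat it with polyethylenimine (PEI). On bare glass the underside of a peeled oocyte reaches the commanded voltage slowly, and that is exactly the membrane TIRF sees. Your sensors would look sluggish because their stimulus arrives late. PEI speeds the clamp greatly, probably by holding open a conductive layer of saline, and you can still resolve spots consistent with single molecules and small clusters.

Just before use, dry a cleaned coverslip under nitrogen and add a cured silicone chamber. Fill it with PEI of molecular weight around 750,000, at about 8.6 mg/mL in recording saline. After 30 minutes, rinse extensively with saline and leave the chamber full. Shrink the oocyte in hypertonic solution, peel it and lower it onto the coating.

One-second pulses are within the workable range of about 0.6 to 3 seconds. Do not assume submillisecond clamping, since claims about fast kinetics need an underside measurement with di-8-ANEPPS. Run your protocol on coated glass and confirm that the averaged spot traces reproduce the macroscopic response.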